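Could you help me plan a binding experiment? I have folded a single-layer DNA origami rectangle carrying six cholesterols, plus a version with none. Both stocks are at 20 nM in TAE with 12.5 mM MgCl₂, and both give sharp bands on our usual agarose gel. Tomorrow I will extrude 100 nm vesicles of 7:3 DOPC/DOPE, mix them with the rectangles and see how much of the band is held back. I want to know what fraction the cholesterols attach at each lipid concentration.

Origami can leave the free band for two reasons: its cholesterols anchor it, or Mg²⁺ bridges its DNA to zwitterionic lipid headgroups. Your usual buffer would count both as anchoring. Adding NaCl to the incubation is an unreliable cure, because sodium disperses in the wells, where magnesium from the running buffer could restore adsorption. What matters most is removing magnesium from the sample, vesicles, gel and running buffer.

1. Exchange both rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, where concentrated sodium can keep them folded. Use a prerinsed 100 kDa centrifugal filter and five 400 µL washes at 1,500 × g, about two minutes each. Dilution alone can leave millimolar magnesium.
2. Confirm folding by atomic force or electron microscopy. If the rectangles deteriorate, try more NaCl, then the least magnesium that preserves them, repeating the cholesterol-free control each time.
3. Prepare tomorrow's vesicles in the same buffer.
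4. Mix a fixed 2–5 nM origami with 0, 10, 25, 50, 250 and 500 µM lipid. Include cholesterol-free rectangles at 0 and 500 µM. Start with one hour at room temperature, and extend this if binding is still rising.
5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE (20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3), at about 65 V for 90 minutes in an ice-water bath.
6. Calculate the bound fraction as 1 − I/I₀, where I and I₀ are the free-band intensities with and without lipid.

The evidence is qualitative and results vary between labs, so check your own system. The cholesterol-free rectangle must stay unshifted at 500 µM, while the anchored one gives a defined band that shifts progressively. To size the artifact, repeat the cholesterol-free control with 10 mM MgCl₂ in the sample, gel and running buffer.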